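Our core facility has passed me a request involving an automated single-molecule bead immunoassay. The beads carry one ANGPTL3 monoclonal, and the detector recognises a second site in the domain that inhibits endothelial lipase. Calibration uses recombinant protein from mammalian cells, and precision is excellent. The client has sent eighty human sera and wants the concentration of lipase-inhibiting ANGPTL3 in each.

Counting single molecules does not tell me their assembly state. This pair detects both the active trimers that dominate the calibrator and the apparently inactive monomers that, on limited evidence, dominate serum. I could overstate the inhibitor more than twofold. I will put the same clone on the beads and the detector, so that signal requires a repeated epitope. Before running the sera, I will test size-exclusion fractions of a pool for one early peak, which added wild-type trimer should raise and added monomeric mutant should leave nearly unchanged.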